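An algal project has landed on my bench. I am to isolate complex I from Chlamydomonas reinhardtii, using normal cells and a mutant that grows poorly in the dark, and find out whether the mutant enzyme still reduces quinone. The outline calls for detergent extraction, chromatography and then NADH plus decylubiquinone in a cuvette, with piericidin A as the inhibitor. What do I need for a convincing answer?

I need deamino-NADH (dNADH). In Yarrowia yeast, the alternative dehydrogenase NDH2 can co-purify with complex I, making dead mutants look active and piericidin-resistant with NADH. NDH2 uses dNADH poorly, so switching largely removes that rate. Chlamydomonas has such enzymes too, so I'll treat carryover as possible.

I'll assay both preparations with each donor at 200 µM, with and without 1 µM piericidin. An insensitive rate seen only with NADH points to NDH2. I'll call the mutant active if its dNADH rate is piericidin-sensitive and exceeds that of inhibited wild type.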